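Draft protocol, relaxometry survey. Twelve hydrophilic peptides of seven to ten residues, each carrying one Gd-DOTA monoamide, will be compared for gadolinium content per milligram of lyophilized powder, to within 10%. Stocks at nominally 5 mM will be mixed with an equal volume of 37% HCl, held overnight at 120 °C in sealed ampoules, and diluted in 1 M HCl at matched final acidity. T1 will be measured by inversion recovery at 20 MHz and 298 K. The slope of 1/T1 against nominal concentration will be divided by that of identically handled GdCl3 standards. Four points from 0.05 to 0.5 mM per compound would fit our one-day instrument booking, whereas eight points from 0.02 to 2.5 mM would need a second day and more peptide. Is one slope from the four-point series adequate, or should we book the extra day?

The extra points would be worthwhile if the response were curved or the short series too weak to define a slope. Curvature could arise in intact conjugates through aggregation, and their relaxivities could differ with tumbling and water exchange. Here, however, the samples spend a night in about 6 M HCl at 120 °C, which should hydrolyse the peptides and release gadolinium even from a kinetically inert DOTA monoamide. Rebinding is negligible in molar acid, where the ligand is protonated. Samples and standards should therefore contain the same gadolinium species, with 1/T1 linear in concentration.

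Acid and chloride do affect relaxivity, but matched acidity and identical handling cancel that in the slope ratio. Amino acid residues at a few millimolar will barely alter viscosity. Counterions and water in the powder will lower the slope against nominal concentration, but that is precisely the difference in content being measured.

Signal is also sufficient. Taking typical values of about 10 per mM per second for free gadolinium and 0.4 per second for the solvent, the four points span roughly 0.9 to 5.4 per second. With a typical T1 precision of 1 to 2%, the slope ratio should be good to a few percent, and it would remain usable if the powders held considerably less gadolinium than nominal. Weighing error in a stock is shared by all its dilutions, so additional points would not reduce it.

The wider range adds little at either end. At 0.02 mM the solvent dominates the rate, while 2.5 mM is the undiluted digest in about 6 M acid and cannot match the acidity of the diluted samples.

One slope from the four-point series is adequate for a 10% comparison, with high confidence. Keep the one-day booking and run the protocol as drafted.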